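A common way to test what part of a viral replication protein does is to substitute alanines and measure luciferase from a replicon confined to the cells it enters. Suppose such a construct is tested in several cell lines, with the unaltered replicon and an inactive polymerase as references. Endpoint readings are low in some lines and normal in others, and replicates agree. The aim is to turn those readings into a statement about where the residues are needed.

Luciferase reports on every genome that expresses it. Signal is roughly proportional to M + W, where M is mutant RNA and W is RNA with wildtype sequence. Reading it as mutant fitness assumes that W is negligible.

However, an error-prone polymerase can restore the original codons. The ratio W/M then grows as exp(dt), where d is wildtype's advantage in exponential growth rate and t is elapsed time. A severe defect thus creates strong selection, and wildtype can dominate by two or three days without leaving the cell. If that happens in only some lines, a universal requirement looks host-specific. Replicates undergo the same selection, and an inactive polymerase undergoes none, so neither exposes it.

The missing quantity is W/(M + W), above all in the lines that look normal. Measure it as follows.

1. Because takeover develops over time, save input transcript and collect RNA with readings at 4, 12, 24, 48 and 72 hours.
2. Because template DNA still carries the mutation, digest it. Amplify across the site by RT-PCR, include a reaction without reverse transcriptase, and sequence the input and every condition with signal.
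3. Because consensus calls conceal mixtures, estimate the fraction at each altered base as wildtype peak height divided by summed peak heights. Minorities under roughly 10 to 20 percent may be invisible.
4. Because leftover input inflates M, require RNA levels well above the inactive control, or use later samples or the negative strand.

Score a rising fraction as reversion and discard those readings as fitness estimates. Contamination behaves similarly, so repeat from a freshly isolated, verified clone, especially if reversion requires several base changes.

If the mutation holds, sequence overlapping amplicons for compensatory changes. Tolerance requires stable sequence and wildtype-like early kinetics. Even then, compare wildtype amplification across lines, since poor amplification can push a general defect below detection. Evidence on how often takeover occurs is thin, so check each mutant that gives signal.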